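On a quick reading, I would have taken the distinctive network connections of disease genes as a mark of disease. But those genes are concentrated in particular biological functions, which have distinctive connections of their own. Controls with the same mix of functions usually narrow the gap. My note to myself is that a group can stand out on a score by being rich in something else that feeds it.

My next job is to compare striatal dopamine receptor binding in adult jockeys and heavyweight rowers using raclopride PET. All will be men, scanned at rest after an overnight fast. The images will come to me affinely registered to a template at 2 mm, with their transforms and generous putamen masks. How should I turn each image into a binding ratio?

These sports select for size, as a disease list selects for function, so I expect the jockeys to have smaller heads. My habit would be to average a fixed number of hottest voxels. However, striatal volume increases only as intracranial volume^0.4, so the jockeys' registered striata would be too large, and that number would cover just the brightest portion. This inflates ratios in transporter SPECT. I suspect it would here too, and I might credit jockeys with extra receptors.

Matching, which works for genes, could leave me very few athletes, so I will adjust the sampling. From each native-to-template transform I will take the determinant, DET, and start with round(1250 × DET^0.6) voxels per side. Since that recipe comes from SPECT and older adults' anatomy, I will plot ratio against DET within each sport, using both fixed and scaled counts. Scaling should flatten the slope, and I will allow for whatever slope remains before comparing the groups.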